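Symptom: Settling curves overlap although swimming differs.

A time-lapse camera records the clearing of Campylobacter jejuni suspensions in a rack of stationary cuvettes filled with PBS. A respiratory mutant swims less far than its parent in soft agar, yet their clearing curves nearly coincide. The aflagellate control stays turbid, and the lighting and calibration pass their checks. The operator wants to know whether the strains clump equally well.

Possible cause: PBS can mask a partial autoagglutination defect, whatever instrument records it and however well the controls separate. Plain broth can do so too.

Remedy: Prepare fresh suspensions at OD600 1.0 in Mueller-Hinton broth containing 0.002% Tween-20. Leave them still at room temperature and compare the percentage fall in upper-layer turbidity at 24 hours. By 48 hours, the gap may have closed.

Verification: This recipe has limited support, all from tube assays, so image PBS and plain broth cuvettes alongside it. If the curves still overlap, count flagella before calling them normal.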